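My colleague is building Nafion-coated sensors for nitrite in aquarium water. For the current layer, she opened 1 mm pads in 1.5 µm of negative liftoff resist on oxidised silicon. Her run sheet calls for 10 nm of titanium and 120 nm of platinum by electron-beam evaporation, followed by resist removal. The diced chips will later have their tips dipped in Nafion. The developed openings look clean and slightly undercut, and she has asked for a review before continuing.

The resist is suitable, and she should continue as planned.

A tenfold margin over the final film deserves suspicion when the material being lifted off is spun from a dilute dispersion. Nafion applied that way starts as tens of micrometres of liquid, which can cover shallow resist until late in drying and leave a connected sheet. Resist 15–20 µm thick is a sensible starting point for that job.

Here, the layer being patterned is evaporated metal. It arrives as vapour and grows directly as a solid, so no liquid ever submerges the walls. The Nafion goes on after the resist has gone. The relevant comparison is therefore 1.5 µm of resist against 130 nm of metal, a ratio above eleven, and the undercut helps keep the metal on the pads separate from that on top.

She can finish in the ordinary way.

1. Confirm the resist height with a profilometer and check that the smallest openings are fully developed.
2. Use a brief oxygen plasma to clear residue that could weaken adhesion.
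3. Evaporate the titanium and then the platinum near normal incidence without breaking vacuum. Keep the wafer cool enough to preserve the resist profile.
4. Soak in the remover recommended for the resist until the unwanted metal releases, agitating gently if needed.
5. Rinse in fresh remover and then isopropanol before drying with nitrogen, so that loose flakes do not dry onto the surface.
6. Inspect for missing pads and raised edges, measure the step height, and verify that neighbouring electrodes are electrically isolated.
7. Dice, clean and dip the chips as intended.

If metal fences appear, she should examine the undercut, deposition angle and wafer heating. Nothing in this run calls for very thick resist, which would add processing time and make the dimensions harder to control.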